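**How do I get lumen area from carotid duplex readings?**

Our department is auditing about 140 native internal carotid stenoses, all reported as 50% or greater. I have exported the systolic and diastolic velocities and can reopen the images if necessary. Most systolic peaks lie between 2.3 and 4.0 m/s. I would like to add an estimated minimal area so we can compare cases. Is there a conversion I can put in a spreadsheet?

**Best answer**

Yes, but do reopen those images, because you need each lesion's total length. A velocity-only conversion makes long stenoses look too tight. They tend to have faster jets for the same opening, even though friction would suggest otherwise.

Start by filtering out near-occlusions, heavily calcified plaques and anyone with at least 50% stenosis on the other side. The conversion isn't established for them.

Put length in millimetres in column B. Freeze a diastolic frame in whichever view makes the lesion longest, and include all the narrowing, even the parts under 50%. Have two people do this and compare, because the coefficients rest on angiographic lengths and duplex hasn't been validated as a replacement.

Put the highest peak-systolic velocity in C and the highest end-diastolic velocity in D, both in m/s. These formulas each give area in mm²:

`=0.31*B2/(C2-2.02)`

`=0.12*B2/(D2-0.63)`

Try 8 mm at 2.85 m/s, then 21 mm at 3.1 m/s, in the first. You get about 3 and 6 mm², so the slower jet belongs to the tighter lesion.

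Leave the corresponding result blank unless C exceeds 2.02 or D exceeds 0.63. In a typical caseload, that costs a quarter or more of the rows, and values just above the limits swing wildly. Revisit rows where the answers clash, delete areas bigger than the normal distal lumen, and highlight lengths under about 7 mm, where the effect hasn't been seen.

Results elsewhere are inconsistent, so test this on any cases with reference imaging. Use angiographic length and either intravascular ultrasound or densitometric area. Don't convert diameter to a circle, which can lose nearly half the area. Refit velocity against length/area, recheck the 7 mm boundary, and confirm on reserved cases that you beat velocity alone and that errors don't drift with length. Even then, these are ballpark figures that shouldn't determine anyone's treatment alone.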